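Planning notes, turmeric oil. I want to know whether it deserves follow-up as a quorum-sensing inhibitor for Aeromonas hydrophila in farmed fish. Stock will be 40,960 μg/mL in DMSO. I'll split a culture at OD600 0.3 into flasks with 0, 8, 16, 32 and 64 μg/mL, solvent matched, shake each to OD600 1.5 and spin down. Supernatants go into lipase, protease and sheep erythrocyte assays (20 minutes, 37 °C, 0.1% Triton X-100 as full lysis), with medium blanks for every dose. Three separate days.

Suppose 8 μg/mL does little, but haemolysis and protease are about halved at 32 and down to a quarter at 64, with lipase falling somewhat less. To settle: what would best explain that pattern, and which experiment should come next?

Let's start with what these assays see: the activity of secreted proteins, which depends on how much was made and how well it works in the tube. What could lower all three if quorum sensing were untouched?

Toxicity is the obvious candidate, since fewer cells secrete less. But we harvest every flask at OD600 1.5, so each must grow fivefold and contributes similar biomass. Cell number would have to be about fourfold lower at the same turbidity to explain our top dose, which is implausible. Severe slowing could alter secretion, but we would notice it in the time taken to reach harvest.

Next, some oil travels with the supernatant. Our blanks cover its colour, turbidity and any lysis it causes, but contain no enzyme for it to inhibit. To explain the pattern, though, the residue left after spinning and assay dilution would have to suppress haemolysis and proteolysis with nearly equal potency, and inhibit lipase too. That is possible, but one shared effect on production is simpler. DMSO is matched and only about 0.16%.

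Finally, production could fall through another regulator or through the type II secretion system these proteins share. Activity measurements cannot separate those routes from quorum sensing, so we need to look at the signal itself.

The best explanation is reduced output of secreted virulence factors per cell, consistent with interference in AhyI/AhyR signalling, and the oil deserves follow-up. Next we repeat 0, 32 and 64 μg/mL, measuring C4-HSL by LC-MS and ahyI, ahyR and protease transcripts, with a parallel C4-HSL rescue arm. Lower signal and transcripts with rescue would support quorum-sensing inhibition, although a receptor block might resist rescue. Unchanged signal and transcripts would point downstream. Spiking oil into untreated supernatant in the same run will check carryover.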